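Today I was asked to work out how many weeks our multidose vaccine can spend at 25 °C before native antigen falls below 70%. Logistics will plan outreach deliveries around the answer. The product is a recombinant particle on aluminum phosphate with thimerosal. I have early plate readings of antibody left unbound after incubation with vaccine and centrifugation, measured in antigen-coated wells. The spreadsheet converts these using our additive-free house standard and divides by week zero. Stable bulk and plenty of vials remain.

I should base the allowance on potencies read against unstressed vaccine of the same composition, thimerosal included. The preservative follows the supernatant into the wells, where it can pull down the top plateau and change the slope, perhaps by damaging coating or antibody. Paler wells count as more antigen, so the spreadsheet could grant too many weeks. Dividing by week zero won't reliably rescue differently shaped curves.

Refrigerated vials might also decay over months. I'll therefore formulate a fresh matching reference from bulk each assay day, adding thimerosal at a fixed interval beforehand, and read both warm and refrigerated vials against it. That extension is sensible but untested. Matching also masks immediate preservative damage, so I want a preservative-free arm with its own reference, plus antigen-free placebo dilutions to reveal interference.

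My order of work will be this:

1. I'll checkerboard the coating and antibody, choose 1.5- to 2.2-fold steps covering the curve, and compare free fits of unstressed material with and without thimerosal.
2. I'll treat references and samples alike, blocking 1:1 for an hour in casein with 0.05% Tween-20, diluting serially, adding antibody and rotating overnight at 4 °C. After three minutes at 1,600 × g, I'll plate the supernatants.
3. Each reference gets fitted to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), with OD as optical density and x as nominal concentration. Only its own samples inherit its plateaus and slope.
4. I'll take potency as 100 × reference EC50/sample EC50, provided shapes agree, known dilutions return 80–120% and relative standard deviations stay within 20% in both arms.
5. I'll model quantifiable potencies against time and find where the lower confidence bound crosses 70%.

I can't predict how far that crossing will move from the spreadsheet's. The approach rests on short heat challenges, so the allowance stays provisional until those checks hold in aged vials.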